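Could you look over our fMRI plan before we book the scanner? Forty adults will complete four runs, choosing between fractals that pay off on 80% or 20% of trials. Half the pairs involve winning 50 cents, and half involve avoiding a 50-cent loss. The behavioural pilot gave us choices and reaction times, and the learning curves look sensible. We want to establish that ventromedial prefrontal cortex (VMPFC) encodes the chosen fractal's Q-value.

Collect a confidence rating on every trial, and make it compete with chosen value in a single GLM. People feel surer when choosing higher-valued fractals, and VMPFC also follows that feeling, so a value-only regression can exaggerate your effect. Reaction times are no substitute.

Between choice and outcome, have participants rate their chance of having picked the better fractal from 50% to 100%, with a bonus that rewards honesty. Take chosen values from a model that reproduces your learning curves, and confirm the conventional effect first.

Then attach both predictors to one cue regressor covering all pairs, and switch off serial orthogonalisation. Z-score each within participant and run to put the slopes on one scale. Don't standardise gain and loss pairs separately, because confidence tends to run about five points higher for gains, and VMPFC appears to track that gap.

Within an independent mask, test each slope against zero and their difference with a paired t-test. Strongly correlated predictors will leave both imprecise. Claim value coding beyond confidence only if value remains significant, and remember that requesting ratings may itself alter what VMPFC computes.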